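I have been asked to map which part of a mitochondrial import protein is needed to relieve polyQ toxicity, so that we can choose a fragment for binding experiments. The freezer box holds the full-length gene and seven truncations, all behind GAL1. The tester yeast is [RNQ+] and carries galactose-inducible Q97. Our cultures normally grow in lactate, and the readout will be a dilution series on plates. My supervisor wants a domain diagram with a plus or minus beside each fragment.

A minus has to mean lost activity, and timing could spoil that. Coming straight from lactate, each fragment would appear together with Q97, which aggregates within hours. Even a functional fragment might leave only stray colonies, and I would wrongly call its missing domain essential.

I will therefore split lactate cultures of fresh, independent transformants and give half a night in selective 2% galactose. Both halves get density-matched tenfold dilutions on galactose and glucose. A plus will rest mainly on even growth after preinduction, beyond that of identically handled vector. Glucose spots may differ because Q97 kills during the preculture.

On the direct plates I will tally colonies, since those recurring with one fragment and absent from vector suggest activity, probably through gradual Rnq1 seed loss.

Support for this approach is thin, and truncations are an extrapolation. I will first try vector, Hsp104 and the full-length gene both ways, adjusting induction until Hsp104 grows evenly and vector remains inhibited. Positive fragments then need retransformation and a check that Q97 is still made.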